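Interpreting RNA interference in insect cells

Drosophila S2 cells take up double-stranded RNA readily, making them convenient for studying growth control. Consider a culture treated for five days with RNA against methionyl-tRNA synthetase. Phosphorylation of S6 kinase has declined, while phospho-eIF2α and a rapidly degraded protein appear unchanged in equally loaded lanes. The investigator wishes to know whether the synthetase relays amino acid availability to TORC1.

The first requirement is a direct measurement of translation. Phospho-eIF2α reports just one route to inhibition. A protein's abundance equals its synthesis rate divided by its degradation constant, and both may adapt. Equal loading further conceals proteome-wide losses. Such blots can therefore look normal with synthesis down by about two-thirds. The evidence comes from limited work in human cells, so the deficit in fly cells must be determined afresh.

On day five, label for two hours with [³⁵S]methionine/cysteine in complete medium. Include control RNA and a background culture given 100 µM cycloheximide 30 minutes beforehand. Normalize acid-precipitable counts to cell number and calculate (knockdown − background)/(control − background).

If synthesis has fallen, maintain cultures for five days at cycloheximide doses spanning the deficit, renewing drug and medium daily. Confirm with lactimidomycin. Report phosphorylated and total S6 kinase and their ratio, since prolonged inhibition can lower the total.

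A matching response makes reduced translation a plausible cause. A different response argues against general inhibition, but leaves open both selective loss of a regulator and a separate signaling function.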